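A fading image invites the thought that the sensor needs longer to accumulate. For mouse cerebellar interneurons making the calcium indicator D3cpv, waiting can be fatal: near the vector injection, they brighten in days and can degenerate within two weeks, for unknown reasons. Any timetable has to respect what the cells can endure.

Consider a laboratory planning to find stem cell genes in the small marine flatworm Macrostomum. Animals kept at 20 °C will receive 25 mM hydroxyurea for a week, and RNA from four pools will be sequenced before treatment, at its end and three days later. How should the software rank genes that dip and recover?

That analysis takes recovery from prolonged dosing for granted. Cells worn down by exposure may be unavailable when measurement comes. If these stem cells fare like the interneurons, their genes will rank poorly.

The risk needs testing in Macrostomum, but juvenile liver fluke give grounds for it. Three days after this regimen they are growing, yet nuclei labelled for DNA synthesis remain scarce, so stem cell transcripts should stay low. Before writing the filter, measure labelling with a 24-hour EdU pulse at the end of treatment and washout, alongside age-matched controls. If it stays suppressed, favour genes that stay down with known stem cell markers. Reward rebound only at a dose that lets labelling return.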